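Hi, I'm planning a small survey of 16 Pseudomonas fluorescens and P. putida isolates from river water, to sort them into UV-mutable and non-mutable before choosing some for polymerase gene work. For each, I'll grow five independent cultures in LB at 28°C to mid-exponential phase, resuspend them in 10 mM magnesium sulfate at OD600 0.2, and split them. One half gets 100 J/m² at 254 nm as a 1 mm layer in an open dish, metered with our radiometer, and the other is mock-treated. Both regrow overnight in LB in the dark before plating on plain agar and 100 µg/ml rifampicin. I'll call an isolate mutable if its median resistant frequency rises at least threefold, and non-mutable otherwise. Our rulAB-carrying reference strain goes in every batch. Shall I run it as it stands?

I first want to know whether the cells receive the stated dose. Magnesium sulfate is essentially transparent at 254 nm, resuspension removes most absorbing LB and secreted pigment, and a 1 mm layer at OD600 0.2 in an open dish should shade itself only modestly. Dark regrowth limits photoreactivation and allows resistance to be expressed. Five cultures and a median give reasonable protection against spontaneous jackpots, while the mock plates will expose any isolate already resistant to rifampicin.

But the UV also kills, and 100 J/m² could be severe for exponential-phase pseudomonads. I have no survival figures for these isolates, and overnight regrowth would hide the loss, since a few thousand survivors can yield a turbid culture. What matters is whether any induced mutants survive to found that culture.

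Suppose I irradiate 5 ml at a typical 10⁸ cells per ml, and assume an induced frequency of one per million survivors. At 10% survival I carry forward about 50 mutants. At 0.01% I expect only 0.05, so most cultures contain none and the median may show no rise. Those survival values are illustrations, but they show that equally mutable isolates could receive opposite labels. Transferring only part of the suspension would make this worse.

Would my reference strain warn me? Not reliably, because rulAB confers UV tolerance as well as mutability, so it could pass while sensitive isolates fail. Extra replicates would mostly repeat the same bottleneck. Simply lowering everyone's dose could instead leave the tolerant isolates too weakly induced. Since these labels will choose my strains for polymerase work, mistaking sensitivity for a lack of mutagenesis would be costly.

I won't run it unchanged. I'll first spot-plate a short dose series for all 16, say 0, 10, 25, 50 and 100 J/m², and give each isolate a dose leaving roughly 10% survival. In the survey, I'll count viable cells immediately after irradiation and call an isolate non-mutable only if ample survivors, around 10⁷ or more, entered regrowth. I'm confident the present design cannot secure a negative call, though I don't know how many isolates it would misclassify.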